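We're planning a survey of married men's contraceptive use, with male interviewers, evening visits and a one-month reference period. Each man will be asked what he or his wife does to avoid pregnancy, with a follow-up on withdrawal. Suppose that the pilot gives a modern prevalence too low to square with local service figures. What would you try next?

Best answer: Notice how much has to come to the respondent's mind without help. Open questions can miss arrangements that run in the background, possibly because people don't think of them as something they do.

A husband might know about his wife's implant and still not mention it. You would then record a nonuser, and perhaps conclude that couples are rejecting services.

Among women, naming each method can uncover substantial modern use, rivalling the traditional gain and in some settings doubling implant and injectable reports. Even there, results are mixed. For men it is only a suspicion, and no prompt can recover use that a wife has kept from him.

Test it in another pilot. Keep your open question, then describe each method he hasn't named, long-acting ones included, and ask whether either partner used it in the past month. Ask every man, allow "don't know", and record these answers separately. If omission is the trouble, modern prevalence should rise within the same men. Check any large rise by comparing interviewers and asking roughly when the insertion or injection took place.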